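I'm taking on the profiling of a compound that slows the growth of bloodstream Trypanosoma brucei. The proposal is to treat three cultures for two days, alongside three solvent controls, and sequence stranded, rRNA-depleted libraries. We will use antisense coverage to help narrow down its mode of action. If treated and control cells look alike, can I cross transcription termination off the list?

I would be trusting a single readout fed by several sources. If the largest source carries on as usual, even a severalfold response in a small one will hardly register.

It reminds me of neuropeptide release in C. elegans. The scavenger cells that take up tagged peptide can stay equally bright after particular neurons are stimulated, probably because other neurons keep contributing and the cargo is degraded.

My library is the collector here, and polyadenylated antisense could be the small contributor. The error would run towards no effect, and I might discard the right mechanism.

I can't know what the compound does, but mutants show that one preparation is insufficient. Removing the DNA base J gives local antisense peaks in poly(A) libraries that depletion misses, probably because it recovers 10–100 times more background. Removing histone H4v gives a unit-wide rise that depletion sees and poly(A) selection largely misses.

So I'll divide all six RNA samples between stranded oligo(dT) and depleted libraries, adding J-null and H4v-knockout controls if available. Termination stays on the list until I have examined treated-to-control ratios in both, at unit ends and across whole units.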